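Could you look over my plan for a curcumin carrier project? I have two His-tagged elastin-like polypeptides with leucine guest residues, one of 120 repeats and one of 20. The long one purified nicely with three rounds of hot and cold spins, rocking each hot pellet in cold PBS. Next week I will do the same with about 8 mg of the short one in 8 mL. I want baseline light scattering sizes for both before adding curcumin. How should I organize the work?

What catches my eye is a 20-repeat leucine chain at 1 mg/mL. Although you might expect it to dissolve more easily than your long construct, such chains can assemble around 15–20 °C and stay aggregated at 5 °C. Above roughly 0.4 mg/mL, rocking may leave a precipitate that each cold spin then removes.

Keep your routine for the 120-repeat protein. For the short one, the essential changes are brief warming and sonication on ice before the cold spin.

Begin with lysis in 8 M urea and a metal-affinity column, which can cut your three rounds to one. Use more than 20 mL for your 8 mg throughout that round. Set this volume before heating, since diluting afterward may not undo the damage.

Have the centrifuge ready, heat just long enough to aggregate the protein, and spin straight away. Move the pellet directly to ice, because even room temperature may be above its transition. Add ice-cold PBS and sonicate in an iced bath, topping up the ice. Allow 30 minutes initially, and longer for a stubborn pellet.

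Then put some unspun suspension in a prechilled cuvette and measure dynamic light scattering at 5 °C. You want sizes under about 10 nm. Hundreds of nanometers would indicate aggregates or contaminants, so if the prep is still crude, spin a small sample and see on a gel whether your band is in the supernatant or pellet. If it pellets, add cold PBS and sonicate again before spinning the rest. Repeat the sonication whenever you thaw concentrated stock for loading.

Labs have had mixed results with this, and the threshold and timing rest on experience with one construct family rather than measured yields. Confirm recovery on an aliquot, especially if loading calls for more than 1 mg/mL.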